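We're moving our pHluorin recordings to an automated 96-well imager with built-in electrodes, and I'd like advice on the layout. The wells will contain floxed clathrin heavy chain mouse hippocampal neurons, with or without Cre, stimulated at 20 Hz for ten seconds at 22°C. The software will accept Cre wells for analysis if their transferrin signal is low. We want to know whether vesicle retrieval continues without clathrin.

Accept wells by measured clathrin, because low transferrin admits cells too mildly depleted to test retrieval. Around 75% somatic loss, uptake is largely blocked while retrieval looks almost normal, and around 90%, both are severely impaired. Not every lab sees this, so verify it on your plates. Stagger Cre addition to span one to six days, stain somata and boutons, and plot uptake and peak-normalized retrieval against residual clathrin. Include wild-type rescue wells. Report surviving retrieval only as tolerating the measured loss, and call a rescued block clathrin dependence.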